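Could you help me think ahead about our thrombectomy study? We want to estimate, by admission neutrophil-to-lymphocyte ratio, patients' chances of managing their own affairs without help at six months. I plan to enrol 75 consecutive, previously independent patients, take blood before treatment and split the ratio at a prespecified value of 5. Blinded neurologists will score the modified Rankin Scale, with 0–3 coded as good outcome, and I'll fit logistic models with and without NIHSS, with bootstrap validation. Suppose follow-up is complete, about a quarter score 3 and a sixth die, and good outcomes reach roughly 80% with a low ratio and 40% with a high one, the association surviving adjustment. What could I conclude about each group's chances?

I'll start with where the 0–3 cut comes from. It suits devastating strokes, such as basilar occlusion or malignant infarction, where surviving able to walk counts as success. It relies on needing some help being an acceptable result. Your question is about managing without help, and that boundary lies between 2 and 3. A patient scoring 2 looks after their own affairs without assistance, whereas one scoring 3 walks unaided but requires some help.

If hardly anyone scored 3, I could let that pass, but here it is a quarter of the cohort, about 19 people. Assuming roughly equal groups, I get about 45 good outcomes among 75 patients, of whom only 26 are independent. The overall figure falls from about 60% to 35%.

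Can I just subtract 25 points from each group? That gives 55% and 15%, but only if the scores of 3 are spread evenly. If they all fell in the low-ratio group, independence would be about 30% there against 40% with a high ratio. At the other extreme, it would be about 70% against zero. I think a low ratio probably still carries an advantage, but these figures don't establish its size or even its direction. NIHSS adjustment and bootstrapping can't help, because both use the same outcome coding.

I also wonder about the deaths, but with complete follow-up they score 6 and stay in the denominator as poor outcomes, so they cause no distortion.

You could conclude that roughly 80% and 40% are alive and walking unassisted at six months, each uncertain by roughly 15 points. You couldn't report those as chances of managing their own affairs, which must be substantially lower in at least one group and probably both. I would prespecify 0–2 as the primary outcome, fit the models to that, and keep 0–3 as secondary.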